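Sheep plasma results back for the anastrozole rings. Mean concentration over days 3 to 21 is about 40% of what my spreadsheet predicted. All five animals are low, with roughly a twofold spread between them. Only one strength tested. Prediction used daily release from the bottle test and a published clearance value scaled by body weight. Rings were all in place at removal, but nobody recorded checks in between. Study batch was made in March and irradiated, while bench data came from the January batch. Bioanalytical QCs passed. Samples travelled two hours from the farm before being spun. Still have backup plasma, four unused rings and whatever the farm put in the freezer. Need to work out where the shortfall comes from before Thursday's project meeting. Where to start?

Start with the used rings, if the farm froze them. Loading minus residual drug, divided by days worn, gives the actual delivery rate, provided the loss exceeds assay error. About 40% of the expected loss points to delivery, while the full amount points to clearance or absorption. My suspects, in order:

1. The clearance value is wrong for sheep. This is my best bet if it came from humans, who clear anastrozole slowly. Check the species, units and scaling, then divide actual daily delivery by mean concentration to get an apparent sheep clearance for future predictions.

2. The rings release less in the animal. A shaken bottle removes drug more readily than a little vaginal fluid does. If so, use the measured delivery rate to choose the next strength.

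3. The March batch releases more slowly. Assay one unused ring for content and put two through the bottle test, alongside January rings if any remain. Keep the fourth. If they differ, rerun the prediction with March data. Separating manufacture from irradiation will need unirradiated March rings.

4. Drug was lost in transit. This is unlikely, as anastrozole is fairly stable, but plasma QCs don't cover it. Spike fresh sheep blood, let it equilibrate, and compare prompt spinning with two hours under transport conditions. If it drops, spin at the farm next time.

Expulsion is a poor fit with five low animals and every ring in place. Leave the backup plasma frozen, since reassaying would probably return the same numbers.

Today, get the farm's freezer contents sent over with animal IDs, start the bottle test and check that the spreadsheet uses release from days 3 to 21, excluding the burst. Cut the rings finely and extract twice, because incomplete recovery overstates delivery.

If the used rings were discarded, take the batch comparison and clearance check to Thursday's meeting and propose a small intravenous study to measure sheep clearance directly.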